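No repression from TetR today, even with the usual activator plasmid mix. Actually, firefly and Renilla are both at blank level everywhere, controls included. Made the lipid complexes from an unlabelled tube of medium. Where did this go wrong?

My best bet is that the transfection failed, and the unlabelled tube is the main suspect. It may have held complete medium or something else that interfered with complex formation. With Renilla at blank even in the controls, this run tells me nothing about TetR, so there's no reason to change the constructs or ratios.

Serum usually lowers transfection rather than abolishing it, though, so I should also check whether I left out the lipid or DNA, or used a bad lipid stock. The other real possibility is the readout. The two luciferases use different substrates, so losing both would point to something shared, such as lysis, unprimed injectors or reader settings.

The quickest way to separate these is to read a lysate that worked before with today's reagents, pipetting by hand. If it stays dark, I'll check the reader settings and make fresh reagents. If it lights up, I'll reread today's leftover lysate the same way. A signal would mean the original read failed and the experiment is recoverable, while another blank points to transfection, provided the cells were there and lysed properly.

For the repeat, I'll bin the tube and use fresh, labelled Opti-MEM, with healthy cells at 70 to 80% confluence. I'll dilute the DNA and lipid separately at my usual ratio, tick off each addition, combine them and wait 10 to 15 minutes. The plate needs reporter alone, reporter with activator, and reporter with activator and TetR, with and without doxycycline, all with Renilla, plus untransfected wells for the blank.

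I'll also add a constitutive GFP well and look at it the next morning before spending any luciferase reagent. If that is dark despite fresh medium, I'll switch to a new lipid aliquot and check the DNA on a gel. Once Renilla is well above blank and the activator clearly raises firefly, I can judge repression.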